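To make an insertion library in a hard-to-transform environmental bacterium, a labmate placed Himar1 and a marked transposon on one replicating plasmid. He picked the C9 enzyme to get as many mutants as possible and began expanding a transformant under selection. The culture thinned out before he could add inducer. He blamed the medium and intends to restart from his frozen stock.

Restarting may repeat the loss, since uninduced C9 can destroy its donor and disrupt essential genes. He should check the medium using an empty-vector strain. If that thrives, he should rebuild with E137K behind an inducible promoter and a riboswitch, then verify stability over the whole expansion, because success in Chlamydia may not transfer.

His choice was reasonable for a briefly grown, temperature-sensitive donor. However, the useful enzyme is the most active one that the cells can keep until needed. Extra cells can compensate for slower transposition once the strain propagates reliably.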